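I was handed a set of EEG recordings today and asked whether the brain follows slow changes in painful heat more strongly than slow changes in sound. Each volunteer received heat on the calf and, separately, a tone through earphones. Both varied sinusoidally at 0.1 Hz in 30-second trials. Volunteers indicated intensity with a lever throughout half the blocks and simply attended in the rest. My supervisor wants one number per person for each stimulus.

Normally I would pool the blocks and sum the fundamental with its harmonics, but that would count lever-related activity as sensation. Continuous rating can strengthen 0.2 and 0.3 Hz while hardly touching 0.1 Hz. For the tone, most of the sum might be task activity. My number will therefore come from the fundamental.

I need to check first that the high-pass was around 0.02 Hz or less. I will use an average reference and commit now to Cz and the surrounding electrodes.

Next I will inspect the waveforms. A tone getting louder can evoke a deflection lasting up to a couple of seconds, and one of those per cycle would put power even at 0.1 Hz. All four conditions must get identical cleaning. Calling a trial s0, I get s1 from a 0.5-second moving mean. I get s2 by median filtering s1 over 2 seconds, then applying a Gaussian whose full width at half maximum is 1 second. The cleaned trial is s0 − s1 + s2. I can tune those windows provided they stay far shorter than a cycle.

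Each trial holds three whole cycles, so its unpadded Fourier bins are 0.033 Hz apart. With L as log power averaged across trials, I will calculate L(0.1) − [L(0.067) + L(0.133)]/2. I also need |mean(exp(iφ))| from the trial phases at 0.1 Hz.

For each stimulus, I will require scores above zero across volunteers and coherence above what random phases give. Heat will probably pass, but the cleaned tone may not. Then I will write "no reliable response" and resist rescuing it with harmonics. That would not prove that slow sound never entrains.

Finally, I will compare lever and attention blocks frequency by frequency, including 0.1 Hz, since its immunity to rating rests on little evidence. A harmonic earns inclusion only by persisting in the attention blocks, which will also supply its estimate. Then I can compare heat with sound within each person.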